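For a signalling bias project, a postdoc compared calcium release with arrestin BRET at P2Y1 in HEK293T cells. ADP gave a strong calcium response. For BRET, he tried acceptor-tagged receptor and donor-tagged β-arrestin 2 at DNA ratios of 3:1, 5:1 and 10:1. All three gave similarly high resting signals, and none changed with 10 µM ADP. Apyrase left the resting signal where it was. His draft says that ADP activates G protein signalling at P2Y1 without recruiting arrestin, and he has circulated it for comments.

The claim of bias is not supported, because the BRET assay may have had no room to rise. P2Y1 is constitutively active, and an abundant receptor can engage the available arrestin with no ADP present. All three of his ratios put receptor in excess. Their agreement is what one would expect if all three were on the plateau of basal recruitment.

The essential revision is to extend the series far below 1:1. With arrestin plasmid held at 100 ng in six-well format, a reasonable screen is 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, which covers 1:100 to 10:1. Empty vector should keep the DNA load equal, and one transfection should omit receptor.

Each population then needs three parallel 15-minute treatments: vehicle, 10 µM ADP and 1–10 µM MRS2500. The last is an inverse agonist, which shows whether the resting signal depends on receptor activity. It is preferable to MRS2179, which is about a hundredfold less potent.

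From the acceptor/donor emission ratios, he should report net basal BRET (vehicle less donor-only) and ΔBRET for each ligand (treated less vehicle). The two ligands should show opposite trends. MRS2500 should lower BRET most where receptor is plentiful, while ADP should begin to raise it as receptor becomes scarce. The ADP curve belongs at whichever level gives the greatest consistent increase. Any inverse agonist curve belongs near the top of the range.

Supporting controls should show stable donor luminescence and a baseline that falls as receptor is withdrawn. Plotted against relative acceptor-to-donor expression, that baseline should saturate, unlike the faint linear signal from unfused acceptor.

The apyrase control is worth keeping. It argues against agonist accumulating in the medium, though it leaves local nucleotide release possible. It cannot substitute for reducing expression, because removing nucleotides does not stop a receptor from activating spontaneously.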